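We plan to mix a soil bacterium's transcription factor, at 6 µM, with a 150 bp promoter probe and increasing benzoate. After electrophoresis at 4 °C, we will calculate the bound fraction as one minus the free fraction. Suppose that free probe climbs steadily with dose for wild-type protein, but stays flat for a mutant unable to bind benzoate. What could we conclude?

The bound fraction here comes from subtraction. A quantity found that way absorbs every kind of loss, and so tends to be too large. Sludge tests show the danger: carbon that leaves solution is scored as biodegraded, although some probably just sticks to solids or glass.

Our subtraction similarly combines promoter complex with any probe caught in insoluble protein. If benzoate reduces that precipitation, we could announce an inducer that hardly alters promoter affinity.

We could conclude only that benzoate frees probe by binding the protein. Solubilization needs that interaction just as release does, so the mutant cannot choose between them. To find the source of the freed probe, image the whole gel, including wells, and scale every signal to the DNA-only lane. Scaling within lanes would conceal lost precipitate. Look for a fall in discrete complex that matches the gain, and compare supernatant signal before and after centrifugation, with and without benzoate. Finally, determine Kd in cleared solution. Claim weaker binding only if benzoate raises it clearly beyond replicate error and beyond any change caused by a nonbinding analogue.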